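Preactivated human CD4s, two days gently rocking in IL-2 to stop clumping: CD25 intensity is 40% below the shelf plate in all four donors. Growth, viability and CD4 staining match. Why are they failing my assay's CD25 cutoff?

Most likely, the rocking itself lowered CD25. Gentle agitation can reduce surface CD25 and ICAM-1 on already activated CD4 cells, even with added IL-2, and normal growth doesn't mean unchanged activation. The likely but unproven reason is that T cells cluster through LFA-1 and ICAM-1, and the contact signals and locally shared cytokines, including their own IL-2, help keep CD25 high. With four donors agreeing and CD4 staining unchanged, I'd treat the drop as real. It may not happen in every setup, so confirm the cause in yours.

I'd leave the cultures still and break up the clumps just before the assay. Gentle pipetting in PBS with 2 mM EDTA, followed by a 40 µm strainer, usually does it. Wash out the EDTA before any functional readout. If the clumps get very large, split to about 0.5 million cells per mL.

There are two other candidates. If beads or soluble activator carried over, the shelf cells may still be getting stimulation that rocking interrupts, so remove beads and wash before dividing the culture. Less likely, the rocker is warming the plate or increasing evaporation, which you can check with a thermometer in a dummy plate and by comparing final volumes.

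To separate these, split one washed, bead-free batch into shelf, rocked, shelf with blocking anti-CD18 or anti-CD11a at about 10 µg/mL, shelf with isotype control, and rocked with five times your usual IL-2. Use identical plates, volumes and densities, since wider wells can also reduce contact. Photograph the wells and stain at 0, 24 and 48 hours, comparing median CD25 and ICAM-1 on live singlets. If blockade disperses the cells and reproduces the drop, lost clustering is the likely explanation. Rescue by extra IL-2 suggests that cytokine supply was limiting and gives you a way to keep rocking. If the gap disappears after washing alone, suspect carryover.

For the cells you have now, try 24 to 48 hours undisturbed in fresh IL-2. If they still fall short, overnight CD3/CD28 restimulation should raise CD25, provided your assay tolerates freshly stimulated cells. Should rocking prove essential, assay a day earlier or revalidate the cutoff against assay performance in rocked cells, and compare any treated cells with untreated rocked controls.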